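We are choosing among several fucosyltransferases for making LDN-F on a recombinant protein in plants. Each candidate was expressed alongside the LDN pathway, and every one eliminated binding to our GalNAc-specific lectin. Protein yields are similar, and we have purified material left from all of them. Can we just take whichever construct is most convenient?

Your only readout is a vanished signal, which absent GalNAc produces just as well as masked GalNAc. Limited evidence shows that schistosome FucTD and FucTE make chiefly LDN-F, while hybrid FucT9a makes much fucosylated terminal GlcNAc, yet all three suppress binding.

Stain each preparation with anti-LDN-F, including a no-fucosyltransferase control. Then free the glycans with PNGase A and acquire mass spectra with and without combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Choose the enzyme whose resistant LDN-F peaks take the largest share of glycan signal, with the least side product 203 Da below single LDN-F.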